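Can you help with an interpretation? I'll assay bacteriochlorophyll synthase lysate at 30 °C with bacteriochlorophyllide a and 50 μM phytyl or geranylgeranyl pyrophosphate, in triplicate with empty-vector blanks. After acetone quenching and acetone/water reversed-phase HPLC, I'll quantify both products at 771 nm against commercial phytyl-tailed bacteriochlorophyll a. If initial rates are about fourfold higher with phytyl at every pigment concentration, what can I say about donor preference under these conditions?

I am using one standard for two products, so I first ask whether they give the same signal per mole. Absorption at 771 nm comes from the bacteriochlorin ring, which is identical in both. The extra double bonds in the geranylgeranyl tail are not conjugated with that ring, so they should barely affect it. The products may elute at somewhat different acetone/water ratios if a gradient is used, but I would roughly expect that to change the response by a few percent to perhaps ten percent. To explain the result, the geranylgeranyl product would have to absorb only a quarter as strongly, which is implausible. Both esters also dissolve well in acetone, so their recovery should be similar.

I then wonder whether the lysate makes the two donors unequally available, through phosphatase activity or partitioning into membranes. Both are twenty-carbon pyrophosphates supplied at the same concentration to the same lysate, and initial rates limit the opportunity for depletion. Their partitioning could differ somewhat, which would matter for intrinsic binding constants, but that is part of the conditions under which I am comparing them. The empty-vector blanks cover product formation or overlapping peaks from the host.

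I would say that the synthase prefers phytyl pyrophosphate under these conditions, esterifying bacteriochlorophyllide a about four times faster than with geranylgeranyl pyrophosphate at 50 μM donor and 30 °C, across the pigment range tested. The phytyl-tailed standard is suitable for both products. Because I varied the pigment and held the donor fixed, I would report a fourfold rate preference. Assigning it to donor Km or turnover, or quoting a ratio of donor specificity constants, would take a titration of each donor.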